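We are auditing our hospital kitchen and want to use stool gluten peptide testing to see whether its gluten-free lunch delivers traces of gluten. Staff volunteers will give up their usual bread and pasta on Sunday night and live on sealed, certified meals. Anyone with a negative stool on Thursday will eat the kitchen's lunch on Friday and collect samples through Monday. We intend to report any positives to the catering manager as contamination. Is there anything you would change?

Move the lunch later. Bread and pasta supply grams of gluten, whose peptides can reappear after several negative days, a week or more after eating, at levels a contaminated lunch would also produce. Thursday's negative cannot exclude that, so weekend positives would be indeterminate and could wrongly implicate the kitchen.

Keep volunteers on certified meals for longer than a week, and require negative stools as well. Two weeks is cautious but untested, and timing with ordinary food is uncertain. Check by having some volunteers skip the lunch while meeting the same requirements and sampling schedule.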